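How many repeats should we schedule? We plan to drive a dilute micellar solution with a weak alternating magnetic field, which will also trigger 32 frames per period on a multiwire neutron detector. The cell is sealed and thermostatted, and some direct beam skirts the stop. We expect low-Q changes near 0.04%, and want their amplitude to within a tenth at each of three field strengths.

Evaporation might seem to limit a long series, but your cell is sealed. What complicates the count is that you are averaging a tiny response in step with the acquisition. Repetition shrinks random errors, while an error that returns in the same frame every time keeps its full size.

If your detector adds such an error, all the repeats will agree on an amplitude that is too high or too low. Their scatter would tell you that you had reached ten percent accuracy when you hadn't.

In polarization-cycling work, a multiwire detector can modulate its own pixels by roughly 0.07%, out of step from row to row, probably through its readout. Leaked beam then seems to show changing transmission, and the wires carry the variation to low Q. For your instrument this is only a suspicion, so begin with matched solvent under identical field cycling, triggering, framing, geometry and beamstop. Regular phase steps between rows would implicate the detector. Unless the blank's variation proves negligible, reserve enough time to match the sample's statistics, and subtract its mean-removed frames from the sample's. Keep beam spots out of the normalization, and calculate your repeats from the combined counting error of sample and blank.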